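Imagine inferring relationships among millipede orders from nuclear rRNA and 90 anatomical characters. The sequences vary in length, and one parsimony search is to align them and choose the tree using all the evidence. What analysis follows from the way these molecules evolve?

Selection preserves rRNA pairing while variable loops change length, so structure identifies some homologous sites independently of anatomy. A free combined search instead chooses alignment and tree together, so both can depend on the anatomical matrix. Hence, fix structurally aligned sites and optimize only ambiguous stretches.

In chelicerates, switching matrices can erase clades, and the full constrained protocol is steadier under equal costs, without proof of greater accuracy. Carrying that over to millipedes is an assumption. Run constrained and free combined searches, repeat both with another matrix, and call matrix-dependent clades unsettled.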